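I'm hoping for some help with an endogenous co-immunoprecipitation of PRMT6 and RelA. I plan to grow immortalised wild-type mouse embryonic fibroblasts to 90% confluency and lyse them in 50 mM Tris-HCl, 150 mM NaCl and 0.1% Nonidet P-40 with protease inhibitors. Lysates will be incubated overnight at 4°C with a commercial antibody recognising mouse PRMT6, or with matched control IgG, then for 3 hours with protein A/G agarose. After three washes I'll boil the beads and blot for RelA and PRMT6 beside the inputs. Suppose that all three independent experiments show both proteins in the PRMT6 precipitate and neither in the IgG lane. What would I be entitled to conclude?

RelA begins in the cytoplasm and nucleus, whereas PRMT6 is mainly nuclear. Mild lysis may leave chromatin-bound material in the pellet, and washing removes weak complexes, but these losses reduce the signal and cannot create it. Lysis also mixes compartments, so some association could form overnight, which limits claims about where the proteins meet.

RelA can then reach the beads through PRMT6, through nonspecific sticking, or through the antibody itself. The clean IgG lane argues against sticking. It does not exclude antibody cross-reaction with RelA or a partner, but that would require appreciable recognition of an unrelated native protein, surviving three washes. Nothing here suggests this, so it is much less likely than recovery through PRMT6. Precipitation from PRMT6-depleted cells would close that gap if needed. After boiling, RelA runs near 65 kDa and PRMT6 near 42 kDa, and antibody heavy chain would appear in the IgG lane too.

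The result would support the conclusion that endogenous PRMT6 and RelA reproducibly associate in extracts of these fibroblasts, without added stimulation. It would not establish direct binding, since another protein or nucleic acid could bridge them, nor show that PRMT6 methylates or regulates RelA.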